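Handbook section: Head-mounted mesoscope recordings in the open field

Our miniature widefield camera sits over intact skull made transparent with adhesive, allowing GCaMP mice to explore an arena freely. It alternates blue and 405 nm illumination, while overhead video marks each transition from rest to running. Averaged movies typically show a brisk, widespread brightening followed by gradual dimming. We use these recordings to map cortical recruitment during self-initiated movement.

A quick analysis would overstate early recruitment and could report suppression that never happened. Blood absorbs both excitation and emitted light, so changes in its volume alter brightness under any camera. Through cleared bone, running can generate this whole waveform without a calcium sensor. Constriction of overlying vessels may explain the fast part, although that is unconfirmed.

1. Prepare GFP-only animals with the same skull treatment, expression pattern, headpiece, and arena. They are the essential comparison, because the violet channel samples tissue differently and can look flat while an artifact persists. Give them any drugs the GCaMP animals receive.
2. Fit glass in place of the dorsal skull if the mount permits, doing so in both groups. Expect most of the fast artifact to disappear and the slow dimming to stay.
3. Send all movies through one pipeline, including the correction, so that processing cannot create a group difference. Use ΔF/F = (F − F0)/F0, where F0 is resting fluorescence.
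4. Align to movement onset and compare each region across bouts of similar speed, since unequal running can produce unequal vascular responses.
5. Examine corrected GFP traces during both the brightening and the dimming. Whatever remains estimates your artifact, which can be a few percent. Test any correction tuned on GFP data in animals excluded from the tuning.
6. Calculate GCaMP minus GFP, and obtain intervals by resampling animals and then their bouts. Require a clear margin, because background and brightness differ between groups.
7. Prefer comparisons between cell types or conditions with equivalent movement, which should share much of the contamination. Verify central findings with electrophysiology or two-photon imaging of cell bodies.

The warning derives from a single laboratory, and your headpiece may behave differently. A correction that flattens your matched controls is acceptable. Without controls, state that the neural contribution is unresolved.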